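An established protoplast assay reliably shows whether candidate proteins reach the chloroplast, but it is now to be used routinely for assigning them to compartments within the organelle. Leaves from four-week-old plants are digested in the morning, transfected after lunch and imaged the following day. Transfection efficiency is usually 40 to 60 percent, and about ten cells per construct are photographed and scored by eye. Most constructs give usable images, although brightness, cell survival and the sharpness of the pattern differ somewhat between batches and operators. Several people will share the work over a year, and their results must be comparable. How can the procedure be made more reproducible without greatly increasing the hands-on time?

The biggest gain will come from scoring against fixed references, since expression level and judgement by eye probably cause most of the disagreement. Cotransfect each candidate with a compartment marker in a second colour, and include the same stromal, envelope and thylakoid controls in every batch. Agree beforehand that a batch counts only if those controls score correctly and viability exceeds about 80 percent.

Save one acquisition preset, and select cells by rule, such as the first 15 to 20 intact cells within a set brightness range. Favour modest expression, because bright cells develop aggregates and blurred patterns. Have filenames blinded and score against a shared sheet of example images, allowing an "unclear" category. A Fiji macro can add line profiles with little extra work. Require agreement across three independent preparations.

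At the bench, fix the variables that matter most: leaf position, digestion time, cell number (about 20,000 per 100 µl), DNA amount, PEG exposure and the interval before imaging, for example 16 to 18 hours. Use large, aliquoted plasmid preparations and test new enzyme and PEG lots against the old ones.

Fix the overnight lighting too, because darkness can leave an imported thylakoid membrane protein in the stroma. This may not affect every protein, so initially compare dark and lit plates at 22°C, starting with growth light intensity. Use light if candidates move onto chlorophyll while the stromal control stays put. Growing plants on a reversed light cycle keeps lit cells healthier.

Before starting, have everyone process the same three constructs and score the same images. That shows whether differences arise in handling or interpretation. Repeat the scoring exercise quarterly, and confirm ambiguous assignments by fractionation.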